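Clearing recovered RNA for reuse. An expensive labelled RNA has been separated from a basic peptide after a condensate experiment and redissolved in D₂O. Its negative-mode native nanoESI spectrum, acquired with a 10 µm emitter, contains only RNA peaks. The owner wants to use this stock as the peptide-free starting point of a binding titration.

Do not release the stock on this evidence. D₂O can make a peptide undetectable in negative mode while RNA stays strong, probably through extensive sodium attachment. Unnoticed carryover would distort the fitted affinity.

Check: Dry two equal portions, and redissolve one in H₂O and the other in D₂O at the same concentration. Using emitters of one size, acquire both polarities from each without retuning, and repeat. Treat a peptide-spiked control likewise. Divide the peptide's best signal-to-noise in H₂O by that in D₂O. A much higher quotient in negative mode, with more adducts about 21/z to 22/z apart in D₂O, points to solvent suppression.

Remedy: Repurify if peptide appears in any unspiked run. Where D₂O must stay, use roughly 1 µm emitters, add ammonium acetate, or try about 100 V of in-source activation, which can break complexes. Recovery will be incomplete, and desalting alone is insufficient.

Limit: Few mixtures have been examined, so let the spiked control establish what you can detect.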